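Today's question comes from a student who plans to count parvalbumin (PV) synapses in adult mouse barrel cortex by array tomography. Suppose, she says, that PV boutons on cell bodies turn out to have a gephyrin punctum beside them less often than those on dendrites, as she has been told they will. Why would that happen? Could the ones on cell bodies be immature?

She should expect that pattern. In this preparation, gephyrin misses a fifth to a third of somatic PV synapses and about a tenth of dendritic ones, so demanding it lowers the soma-to-dendrite ratio. At least some are real synapses, recognizable by electron microscopy, that label poorly. Why somata suffer more is unsettled. The protein could be absent, scarce or masked, and poor labeling doesn't demonstrate immaturity. She should therefore count PV boutons carrying GAD, VGAT and synapsin beside GABA-A receptor α1, check what each postsynaptic marker misses in each compartment, and keep synapses whether or not gephyrin shows.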